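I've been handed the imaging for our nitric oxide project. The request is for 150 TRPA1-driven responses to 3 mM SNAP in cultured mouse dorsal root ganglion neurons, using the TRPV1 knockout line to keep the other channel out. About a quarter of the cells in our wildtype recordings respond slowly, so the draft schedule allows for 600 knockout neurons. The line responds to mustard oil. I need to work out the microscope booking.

That 600 assumes TRPA1 behaves normally without TRPV1. With SNAP, deletion can push slow responders down to around one in a hundred, perhaps because TRPV1 activity maintains its partner. Using k/p, I'd need 15,000 cells, and since double knockouts respond about as often, I might collect nothing but background. High-dose mustard oil can work despite this deficit.

I shouldn't assume collapse either. The evidence is thin, the mechanism is untested, and other labs' results are mixed. Lidocaine and hemin are weak agonists too, yet plenty of TRPV1 knockout neurons respond to them. I need to check our cultures.

1. I'll apply SNAP for five minutes, plot a histogram of fold changes, and put the threshold at the first dip after the background peak. I'll divide fast from slow at about one minute if our latencies agree.

2. I'll assign those components in wildtype cells with 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, each started three minutes before SNAP.

3. Most importantly, I'll pilot wildtype and each knockout, with double knockouts for background. I'll measure amplitudes alongside percentages, since shrunken responses can still cross threshold.

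4. I'll set deletion beside blockade. If BCTC removes the fast component and leaves most of the slow one, while deletion removes both, I'll suspect impaired TRPA1 before crediting TRPV1 with the slow signal.

5. I'll try ten minutes of 100 µM forskolin and 50 µM m-3M3FBS to activate PKA and PLC. Partial recovery, perhaps to a tenth of cells, is plausible, but I need treated and untreated cells from our own line.

6. I'll confirm that sensitized double knockouts stay at background for slow responses and still respond to ATP.

For now I'll book only the pilot. If the knockouts are silent, I'll propose wildtype cells with BCTC, or knockouts clearly reported as sensitized, and size the main run from the rate I measure.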